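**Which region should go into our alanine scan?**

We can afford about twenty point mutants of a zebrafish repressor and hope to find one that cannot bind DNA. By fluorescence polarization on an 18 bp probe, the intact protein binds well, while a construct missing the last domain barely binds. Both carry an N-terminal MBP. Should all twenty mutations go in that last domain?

**Best answer:** A list drawn up now could spend every mutant on the wrong region. MBP might cover a second DNA contact that becomes essential only after truncation, so sharing the tag does not cancel its effect.

First remove MBP from both proteins, or move it to their other ends, and titrate against 20, 40 and 60 bp duplexes. Compare KD(truncated)/KD(full-length) across conditions, since either tagging or length can reverse the ranking. Trust untagged protein most, and concentrate your mutations in that domain if the defect persists.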